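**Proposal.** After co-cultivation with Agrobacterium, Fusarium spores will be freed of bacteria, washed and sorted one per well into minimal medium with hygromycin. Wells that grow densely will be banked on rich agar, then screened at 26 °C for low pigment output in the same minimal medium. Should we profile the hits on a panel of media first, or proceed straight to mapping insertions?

**Review.** This plan treats survival without supplements as evidence of self-sufficiency. That inference fails wherever something nearby furnishes what the recipe omits. On conventional selection plates, bacteria and untransformed hyphae possibly feed auxotrophs, which later go hungry in the screen and pile up among the low producers.

Feeding requires a feeder, though, and these wells contain none. Each transformant starts as one washed spore, whose reserves cannot build a dense culture. A strain that reaches the bank has therefore already grown by its own means in the very medium used for screening, and the panel is not needed to establish that. Go straight to mapping, and confirm candidate genes by complementation as usual.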